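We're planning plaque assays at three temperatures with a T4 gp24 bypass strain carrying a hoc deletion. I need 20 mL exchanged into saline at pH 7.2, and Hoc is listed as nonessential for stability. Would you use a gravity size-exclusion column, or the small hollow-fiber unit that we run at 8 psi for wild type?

"Nonessential" describes the conditions tested, and one of your options adds a force that standard stability tests leave out. A weakness can stay silent until something strains it. A mutant DNA repair protein, for instance, can match the normal one in ordinary buffer yet fall behind with a little more salt, possibly because its weakened contacts no longer hold.

Flow could do to your capsid what salt does to that protein, with Hoc as the missing support. The mechanism is unproven, but your wild-type experience would probably overpredict the yield.

T4 missing both gp24 and Hoc can lose infectivity in hollow fiber even below 10 psi, so choose the column. Use Sepharose 4B equilibrated in your saline and collect the void-volume peak, which is unlikely to need concentrating for plaque assays. Move to the pump only after repeated pilots beside wild type, including an unpumped aliquot, return enough infectious phage, always calculated as titer times volume.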